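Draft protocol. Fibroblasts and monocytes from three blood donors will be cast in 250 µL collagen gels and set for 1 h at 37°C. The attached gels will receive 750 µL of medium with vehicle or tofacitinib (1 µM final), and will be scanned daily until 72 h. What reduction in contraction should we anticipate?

Comments. Treatment precedes the response by roughly two days. Across such a gap, a dose cannot be assumed to cover signals that matter later. Expect these treated gels to contract much like vehicle gels, falsely suggesting that JAK is dispensable.

Although tofacitinib fails on day 0, it largely stops contraction when introduced at 24 h. TGF-β receptor inhibition has the reverse timing. The reason is unknown and the evidence limited, so compare schedules directly.

1. Assign triplicates from each donor to vehicle, 0 h and 24 h arms.
2. Add control gels given 5 µM SB-505124 at 0 h.
3. Keep the delayed arm drug-free until 24 h, then pipette 10 µL of 100 µM tofacitinib into its existing medium. Match vehicle at both times.
4. Judge JAK dependence primarily from that arm at 72 h.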